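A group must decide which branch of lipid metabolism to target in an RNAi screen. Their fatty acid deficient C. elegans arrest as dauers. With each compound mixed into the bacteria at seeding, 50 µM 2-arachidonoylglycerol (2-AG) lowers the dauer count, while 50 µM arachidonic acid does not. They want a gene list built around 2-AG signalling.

Rescue requires both delivery and activity, so an unchanged count can mean that either is missing. Fed this way, free arachidonic acid can fail where its methyl ester works. It follows that 2-AG might merely be delivering arachidonate.

Before choosing genes, repeat with methyl arachidonate at 50 µM over the agar volume, mixing 5 µL of 100 mM stock into the bacteria per 10 mL plate, alongside solvent controls. Rescue would implicate arachidonate or its products. Then test non-hydrolysable noladin ether, since rescue by this analogue would support screening 2-AG signalling.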